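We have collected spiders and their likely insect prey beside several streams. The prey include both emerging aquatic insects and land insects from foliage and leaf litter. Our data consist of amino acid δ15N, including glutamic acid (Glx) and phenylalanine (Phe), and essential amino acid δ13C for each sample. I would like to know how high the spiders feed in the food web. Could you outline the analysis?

The central decision is to count the spider's step apart from those beneath it. An ordinary transfer increases Glx−Phe by around 7.6‰, but a spider seems to contribute only around 1.9‰. Treating all transfers as ordinary understates spider trophic position (TP) by about 0.75. Using 1.9‰ throughout is also wrong, since the lower transfers behave normally.

1. Estimate each animal's f, the fraction of protein originating in algae rather than C3 plants, from essential amino acid δ13C. Verify that the aquatic insects depend on algae, and treat any litter-derived share as terrestrial. Misjudging f by 0.1 moves TP by about 0.15.

2. Compute each producer baseline as β_mix = 3.4f − 8.4(1 − f).

3. Calculate spider TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64.

4. Calculate insect TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix) / 7.64. Do not tune β to put prey at 2, because that erases real omnivorous and microbial steps.

5. Test the spider value, which has little direct support, particularly in web builders. Within each of the algal, living plant and litter channels, subtract the Glx−Phe of the lowest prey from that of the spiders. Intermediate consumers inflate the result, so read it as a noisy upper bound. Results far under 7.6‰ count against the ordinary constant.

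6. Propagate errors in f, the measurements and the constants. Use standard deviations of 1.39‰ for spider enrichment, 0.6‰ for ordinary enrichment, 0.9‰ for algal β and 1.6‰ for plant β.

7. Confirm that spiders end up about one level above their prey, weighted by dietary share.

Revising the spider constant would shift all spiders equally and preserve their differences. The formula allows for only one spider step, so it runs low where spiders eat each other. It does not extend to other predators or to bulk δ15N.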